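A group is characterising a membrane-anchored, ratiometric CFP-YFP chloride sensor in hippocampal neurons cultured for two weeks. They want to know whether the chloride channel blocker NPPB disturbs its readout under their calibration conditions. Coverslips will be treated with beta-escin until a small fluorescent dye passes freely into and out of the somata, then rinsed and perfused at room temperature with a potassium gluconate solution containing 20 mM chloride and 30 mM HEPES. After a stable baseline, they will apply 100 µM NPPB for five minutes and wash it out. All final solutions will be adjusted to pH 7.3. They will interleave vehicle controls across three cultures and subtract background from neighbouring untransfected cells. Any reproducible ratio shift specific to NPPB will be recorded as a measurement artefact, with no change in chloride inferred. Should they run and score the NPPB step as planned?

In an intact neuron, a ratio shift with NPPB could reflect a real change in chloride. Here the membrane has been opened until a dye passes in both directions, and chloride is smaller than the dye. It can exchange with the bath through pores that do not depend on the channels NPPB blocks, so continuous perfusion should hold somatic chloride steady. Fixed cellular charges may offset it slightly from 20 mM, but that offset is already in the baseline.

The more serious alternative is pH, because YFP responds to protons and NPPB can carry them across membranes. However, the same pores admit 30 mM HEPES, and every final solution, including the one containing the drug, is adjusted to pH 7.3. There is essentially no gradient across the plasma membrane to collapse, and protons released from organelles should be buffered and washed away.

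Could the pores close after rinsing? Beta-escin acts on membrane cholesterol, and its permeabilisation generally persists after the free agent is removed. Substantial resealing is unlikely in dialysed cells during a short recording at room temperature. Loss of sensor through the pores is limited by its membrane anchor, while the stable baseline, washout and interleaved vehicle controls separate drug effects from bleaching, drift and solvent effects.

NPPB is coloured and could absorb excitation light, quench a fluorophore or interact with the sensor at the membrane. Subtracting the signal from untransfected neighbours removes added background but leaves these effects, which is appropriate, since they are the disturbances the group wants to detect. The experiment will not distinguish among them, and the proposed scoring does not require it to. Three cultures provide a reasonable check that a shift is reproducible.

With chloride and pH both set by the bath, a reproducible shift specific to NPPB can be attributed to the measurement with good confidence. The group should run and score the step as planned, as a test of 100 µM NPPB under these calibration conditions.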